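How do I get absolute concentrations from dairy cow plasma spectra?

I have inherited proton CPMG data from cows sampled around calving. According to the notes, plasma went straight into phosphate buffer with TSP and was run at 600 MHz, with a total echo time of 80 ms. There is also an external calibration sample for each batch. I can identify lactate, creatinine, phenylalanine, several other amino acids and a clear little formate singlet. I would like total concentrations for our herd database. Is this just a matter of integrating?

The usual approach is to integrate against TSP, and in intact plasma it goes wrong twice. TSP binds albumin, which spoils the reference. Many metabolites bind too, and CPMG suppresses their bound signal, so even with a sound reference they commonly read up to 30% low, and lysine can lose half.

When binding is in fast exchange, the peak that remains gets wider as more signal is lost. You can use that width to estimate the total.

1. Work out visible concentrations from your external calibration, allowing for dilution.
2. Make protein-free solutions of your metabolites with formate. Shim well, and reproduce the old buffer, temperature and apodization. It is fine to run these now.
3. Choose one resolved line per metabolite and measure its full width at half height, in Hz, in the standards and every cow spectrum. Deconvolve multiplets and overlaps, and look at the fits.
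4. Measure formate near 8.45 ppm likewise. It does not bind protein, so its width in the cow sample minus its width in the standard gives the shim difference, S.
5. For each metabolite in each sample, calculate B = sample width − S − standard width. Revisit anything clearly negative.
6. Multiply the visible concentration by (0.567 × B + 0.9984).

Suppose a line is 1.55 Hz wide in plasma and 1.00 Hz in the standard, with S = 0.15 Hz. Then B is 0.40 Hz, and 50 µM becomes about 61 µM.

These empirical coefficients came from one instrument at your field and echo time. Using endogenous formate in place of added formate is plausible but untested, so run some comparable cow plasma both intact and methanol-extracted. Agreement within about 10% is a reasonable target, and corrections smaller than that may not help.

Don't apply a T₂ correction on top, and remember that T₁ saturation is untouched. You cannot rescue slow exchangers, badly overlapped lines or vanished peaks, as can happen with hippurate and tryptophan. Branched-chain amino acids may stay low. Enter the values as linewidth-corrected estimates of total concentration.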